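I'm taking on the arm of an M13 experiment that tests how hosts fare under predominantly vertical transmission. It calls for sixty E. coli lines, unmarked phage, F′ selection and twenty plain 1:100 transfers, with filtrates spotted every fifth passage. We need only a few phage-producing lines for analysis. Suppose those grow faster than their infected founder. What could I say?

Relying on inheritance alone catches my eye, since a passenger that nothing selects for can be left behind as cells divide. That is probably how M13 drops out of most such populations, even ones that go on growing quickly. Where the aim is simply to keep it, adding about 1% uninfected ancestor daily can do so.

Here, though, passage from parent to offspring is the treatment. Fresh hosts would encourage the horizontal spread that this arm is meant to limit. The design already allows for heavy losses and identifies producers directly.

I could say that lines still producing phage under this regime evolved faster growth, without assigning the change to either partner. I'll run the transfers as written, with no added ancestor, and report how many lines qualified.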